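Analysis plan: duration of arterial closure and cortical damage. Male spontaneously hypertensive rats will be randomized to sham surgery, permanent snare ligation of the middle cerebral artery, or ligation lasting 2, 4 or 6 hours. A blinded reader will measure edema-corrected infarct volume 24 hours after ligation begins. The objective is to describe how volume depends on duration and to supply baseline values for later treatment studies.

Duration will be analyzed as categories. A curve saturating at the permanent volume would conceal reperfusion injury, which can emerge after an early plateau.

Each release group's mean will be divided by the permanent mean and reported with a two-sided 95 percent confidence interval. We anticipate ratios near 1 at 2 and 4 hours and near 1.5 at 6 hours. Exceeding the permanent volume will never justify exclusion.

Because evidence across laboratories is inconsistent, the 6-hour contrast will test this expectation in animals with confirmed reflow. Conclusions will cover 24-hour injury only.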